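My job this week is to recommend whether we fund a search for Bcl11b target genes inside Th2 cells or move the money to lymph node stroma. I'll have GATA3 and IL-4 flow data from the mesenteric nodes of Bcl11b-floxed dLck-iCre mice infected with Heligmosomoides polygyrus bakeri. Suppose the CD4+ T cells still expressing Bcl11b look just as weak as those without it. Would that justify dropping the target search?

I should keep the search alive and request two comparisons. In this model, cells retaining Bcl11b share the Th2 defect even though mutant cells are intrinsically impaired, so their similarity could send our money the wrong way.

I need those cells measured against CD4+ T cells from separate, equally infected controls. I also need infected mixed marrow chimeras, with mutant and control donors distinguished by CD45 markers. A lower GATA3+ IL-4+ frequency in mutant CD4+ cells than in responding controls within one host means an intrinsic defect. I'll budget for those comparisons before moving anything to stroma.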